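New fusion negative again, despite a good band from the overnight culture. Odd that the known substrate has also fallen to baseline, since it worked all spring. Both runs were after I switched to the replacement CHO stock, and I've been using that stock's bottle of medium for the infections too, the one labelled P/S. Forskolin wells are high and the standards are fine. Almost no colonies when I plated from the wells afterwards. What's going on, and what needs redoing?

The medium is almost certainly the problem. P/S means penicillin and streptomycin, which would kill your bacteria during the infection. That explains the lost positive control and the missing colonies, while the overnight culture, which never met the antibiotics, still gives a band. Forskolin and the standards show that the cells make cAMP and the detection works.

Both runs need repeating, and the new fusion should count as untested. There is no reason to rebuild it.

- Seed the CHO cells in antibiotic-free medium at least a day ahead, and wash twice with warm PBS before infecting.
- Use antibiotic-free medium for diluting the bacteria as well, keeping your spring MOI and timing.
- Run the new fusion, the known substrate, a secretion mutant, uninfected cells and forskolin together.
- Add a few known-substrate wells in the P/S medium, and plate from both conditions. Colonies and cAMP returning only without P/S will confirm the cause.

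If colonies stay scarce without P/S, plate the inoculum directly to check the culture and the agar. If they return but cAMP doesn't, streak the control from the freezer and compare the replacement CHO cells with an older vial, testing for mycoplasma too.

Check whether any other infections used that bottle, and set aside a clearly labelled one for infections only.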